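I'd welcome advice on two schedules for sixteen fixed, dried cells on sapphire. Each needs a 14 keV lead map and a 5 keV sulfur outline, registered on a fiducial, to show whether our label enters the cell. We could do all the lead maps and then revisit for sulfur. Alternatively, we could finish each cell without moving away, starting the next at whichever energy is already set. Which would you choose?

Your schedules differ in what each specimen has been through before its decisive measurement. A probe can alter what it examines, so two scans needn't give the same answer when their order is swapped.

Under the second schedule, every other cell receives 5 keV before its label is mapped. That exposure can shrink even fixed, dried cells. Surface lead could then sit inside the earlier outline in half your sample, resembling a subpopulation that takes up label. Staying on the cell saves repositioning, but the fiducial already handles that, whereas it cannot undo contraction. Dose may be the reason, since thin specimens absorb much more at the lower energy. Other labs have mixed results, so treat this as a risk to test on your beamline.

Take the first schedule. Photograph all sixteen cells and complete their 14 keV maps, saving full spectra, before any low-energy exposure. Refocus at 5 keV on a spare cell, and use the shortest dwell that outlines it clearly. At the end, repeat the photographs and compare dimensions. Wherever the sulfur edge departs from the first scan's zinc edge by more than about a beam width, use the zinc or the initial photograph for the outline.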